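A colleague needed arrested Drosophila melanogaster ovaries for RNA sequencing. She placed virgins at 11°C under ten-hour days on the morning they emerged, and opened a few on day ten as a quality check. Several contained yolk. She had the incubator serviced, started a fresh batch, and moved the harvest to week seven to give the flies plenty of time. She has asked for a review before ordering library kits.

Leaving the flies in the cold for longer is the natural first remedy, but it will probably yield another mixture of arrested and yolky ovaries. Under these conditions, roughly half of females have yolk within one or two weeks. Yolk is rarest near week three, then returns in about half by weeks six to nine while the flies are still cold. Her day-ten check therefore gave no reason to blame the incubator, and her new date is likely to overshoot the window she needs.

She should find that window in her own stock before harvesting.

1. Set up a pilot for dissection at weeks 0, 1, 2, 3, 4, 6 and 9, with at least four independent vials of ten females for each date.

2. Call a female positive if any egg chamber has reached stage 8. Note the most advanced stage and any degeneration too, since a single chamber is enough to make her positive.

3. Check the scoring on newly emerged females, which should lack yolk, and on females kept for a week at 25°C, which should all have it.

4. Plot the positive fraction p with its standard error, sqrt(p(1−p)/n), where n is the number scored. Forty females give a 95% margin of about 15 percentage points near one half, before vial variation.

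5. Rewarm a spare group at week three. Some mature eggs should appear within a week if the arrest is reversible.

6. Harvest at the lowest point of the curve, and repeat the pilot for any other genetic background. If she can afford only one date, three weeks is the best starting choice.

The expected timing comes from one laboratory, and some stocks keep considerable yolk even at their minimum. She should therefore stage the harvested ovaries as well, and report their time in the cold.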